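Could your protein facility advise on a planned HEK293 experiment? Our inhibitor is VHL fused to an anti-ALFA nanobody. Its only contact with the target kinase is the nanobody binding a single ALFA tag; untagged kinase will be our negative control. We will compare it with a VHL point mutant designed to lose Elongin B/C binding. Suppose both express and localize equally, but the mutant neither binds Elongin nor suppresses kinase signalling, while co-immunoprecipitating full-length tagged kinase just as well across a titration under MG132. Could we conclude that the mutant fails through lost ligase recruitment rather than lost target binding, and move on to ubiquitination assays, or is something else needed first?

The ALFA nanobody binds its tag with a dissociation constant in the tens of picomolar, whereas proteins expressed in HEK293 cells commonly reach tens of nanomolar or more. Binding therefore has a margin of roughly a thousandfold. Co-immunoprecipitation in this regime could conceal a modest affinity difference, but even a tenfold loss would leave occupancy almost unchanged. To abolish suppression, the mutation would have to weaken binding by orders of magnitude, which is hard to reconcile with equal recovery across a titration.

Such a loss also lacks an obvious structural route. The substitution lies in VHL, while the only contact with the kinase is made by a separate, unchanged domain. With one tag per kinase and no second interface, there is no additional contact whose loss the pull-down could hide. Destabilized VHL might aggregate or be cleared, reducing the available nanobody, but equal expression and localization argue against that, and the untagged control addresses nonspecific recovery.

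Association after lysis is possible with so tight a binder. However, lysis dilutes the partners by tens to hundreds of times, so they had a greater opportunity to meet inside the cell. A misleading result would require some barrier that separated only the mutant from its target, and the matching localization gives no sign of one.

The amount of kinase matters too. An active degrader would deplete its own binding partner and distort the comparison, but MG132 limits that depletion. Recovery of full-length kinase further shows that the signal is not merely a tagged fragment. Against these small residual uncertainties stands a large, directly observed defect in Elongin binding, which VHL needs to assemble its Cullin 2 ligase.

The supposed results would thus support failure through lost ligase recruitment with target binding retained. They would not yet establish that the kinase is ubiquitinated or degraded, which is the question the next experiment addresses. Nothing else is needed before moving on to the ubiquitination assays.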